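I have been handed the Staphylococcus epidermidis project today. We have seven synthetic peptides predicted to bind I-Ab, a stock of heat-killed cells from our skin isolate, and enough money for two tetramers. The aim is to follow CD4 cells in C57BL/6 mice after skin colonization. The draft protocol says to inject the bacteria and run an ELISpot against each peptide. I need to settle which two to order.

If I inject bacteria, the response will probably scatter across many epitopes, and a good candidate could look blank. I will instead expand the rare cells first, immunizing each group with one peptide in adjuvant. On day 12, their CD4 cells go onto irradiated splenocytes with peptide, killed bacteria or nothing. Peptide wells tell me that priming worked, while bacterial wells tell me that the epitope is naturally processed. After background subtraction, both IFN-γ responses must exceed those of adjuvant-only mice. The evidence for this approach is narrow, so I still need tetramer staining after colonization.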